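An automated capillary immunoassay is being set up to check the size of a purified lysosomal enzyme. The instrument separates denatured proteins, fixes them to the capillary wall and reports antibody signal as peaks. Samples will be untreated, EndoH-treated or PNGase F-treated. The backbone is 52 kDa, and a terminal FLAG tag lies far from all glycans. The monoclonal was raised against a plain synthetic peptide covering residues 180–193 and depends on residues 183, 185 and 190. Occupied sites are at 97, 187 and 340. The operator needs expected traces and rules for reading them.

1. What should the operator expect in each trace?

Begin by marking every occupied site within or beside the full epitope. Site 187 lies between required residues, so the PNGase F trace may be nearly or completely flat. Sketch a dashed peak at about 52 kDa and label it as present but possibly undetected, unless binding after digestion has already been demonstrated.

A tall, narrow peak is the intuitive prediction, since the antibody was raised against bare peptide. However, that peptide had asparagine at 187, and the digested protein has aspartate. The added negative charge could interfere with neighbouring contacts in a capillary just as on a membrane.

Predict the EndoH trace on its own terms. The asparagine survives with one sugar on it, so signal may persist. Expect little movement from the untreated position with mostly complex glycans, and a spread toward backbone size with mixed ones. The pattern depends on the producer cells.

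2. Which controls belong in the run, and how are they read?

Put each digest through a total-protein assay and a separate anti-FLAG capillary, and use these to judge digestion and recovery. Run PNGase F alone to identify its own peak, expected around 35 kDa.

If the monoclonal trace is flat but the total-protein and FLAG peaks are present, the antibody has lost recognition. If both antibody traces are flat, check immobilization and detection, the counterpart of checking transfer. If the protein is also missing from the total-protein assay and a stained gel, suspect sample loss.

3. How certain is the prediction, and how could its cause be established?

It is a precaution drawn from very little evidence, and some antibodies bind better after deglycosylation. To test the proposed cause, compare binding to two synthetic epitope peptides that differ only in having asparagine or aspartate at 187. Weaker binding to the aspartate version would support it. Until the monoclonal is validated on digested material, do not convert its peak area into protein amount.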